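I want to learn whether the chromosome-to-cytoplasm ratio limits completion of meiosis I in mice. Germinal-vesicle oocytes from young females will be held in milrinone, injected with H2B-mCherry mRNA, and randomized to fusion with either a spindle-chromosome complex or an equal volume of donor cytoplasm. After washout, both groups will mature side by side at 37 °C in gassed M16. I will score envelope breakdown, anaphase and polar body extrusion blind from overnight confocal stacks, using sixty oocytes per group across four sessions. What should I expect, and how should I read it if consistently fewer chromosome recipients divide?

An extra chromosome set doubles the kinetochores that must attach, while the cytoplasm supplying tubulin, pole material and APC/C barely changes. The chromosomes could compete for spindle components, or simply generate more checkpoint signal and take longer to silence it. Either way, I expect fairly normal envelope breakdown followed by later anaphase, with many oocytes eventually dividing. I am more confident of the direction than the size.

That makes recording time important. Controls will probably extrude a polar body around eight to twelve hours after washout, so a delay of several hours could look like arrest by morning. Recording for longer also means more light, which makes me ask whether the treatment could change how well an oocyte withstands the measurement. A cell already struggling to attach twice the chromosomes might be tipped into arrest by exposure that a control tolerates. Filming them side by side would then exaggerate the defect, or even create it, just as consistently as a true ratio limit would. Nothing in my design tests this, since every oocyte is filmed.

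I will randomize each session's chromosome and cytoplasm recipients to imaging or to the incubator, with all other handling alike. At about 24 hours, to allow for late division, I will count polar bodies in all four groups and check segregation by spreads.

Similar deficits in both settings would implicate the added complex, though not necessarily the ratio. A deficit convincingly absent from unfilmed cells would mean that the failure depends on imaging. If the estimates are too loose to distinguish these, I will report reduced division under live imaging, possibly from greater sensitivity to it.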